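HL-60 leukaemia cells can mostly die within two days in PIR3.5, a compound intended as the inactive control for a kinase inhibitor. The reason is unknown. Measured against such a baseline, the inhibitor seems protective, although it too kills cells.

Behavioural controls can be equally active. Mice normally favour an unfamiliar maze arm, but light delivered through a brain implant during the delay and test can remove that preference even without any light-sensitive protein, possibly through distraction. In each case the control uses up the range in which an effect would show.

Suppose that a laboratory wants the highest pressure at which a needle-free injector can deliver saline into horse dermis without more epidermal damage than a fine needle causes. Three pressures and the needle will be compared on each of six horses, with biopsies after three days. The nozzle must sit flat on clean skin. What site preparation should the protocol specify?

Whatever is chosen becomes part of the comparator, and if it breaks the surface, less intact surface remains for the treatment to break. Needle sites already stripped of epidermis would resemble mice with no preference left to lose. An excessive pressure could then match the needle and be adopted.

Shaving followed by antiseptic scrubbing carries this risk in horses. It can leave microscopic ulceration and inflammation several days later, and neither a short rest nor a normal appearance guarantees healing. Specify gentle clipping and minimal rubbing, identical at every site, and reserve the razor for the moment before biopsy. Because this alternative has not been tested, first compare prepared, uninjected skin with untouched skin at three days. Keep both controls in the final protocol, and select a pressure only if preparation leaves the epidermis sound.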